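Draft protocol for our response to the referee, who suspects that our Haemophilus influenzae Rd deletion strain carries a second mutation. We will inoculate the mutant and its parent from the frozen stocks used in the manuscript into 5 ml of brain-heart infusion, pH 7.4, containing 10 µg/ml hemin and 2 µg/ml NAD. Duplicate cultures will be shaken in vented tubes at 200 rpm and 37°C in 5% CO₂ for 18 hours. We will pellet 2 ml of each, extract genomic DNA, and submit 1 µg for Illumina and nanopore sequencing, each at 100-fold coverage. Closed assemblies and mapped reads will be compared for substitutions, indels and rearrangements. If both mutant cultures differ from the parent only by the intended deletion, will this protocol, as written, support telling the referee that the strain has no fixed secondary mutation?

We start with the stocks used in the manuscript, so we are testing the material the referee is questioning. Could overnight growth lose the evidence? A minority variant might be outcompeted, but a fixed mutation is in every founding cell, and hiding it would require a revertant to take over both cultures independently. That is not a realistic outcome of 18 hours in properly supplemented broth. New mutations, including slippage in the phase-variable repeats of Haemophilus, would generally remain minority alleles or add differences. Natural transformation cannot restore the parental sequence either, because the mutant's tube contains no parental donor DNA.

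Next we pellet and extract. Some cells may have lysed by then, leaving DNA in the supernatant, but those we collect carry the same fixed changes. A sample swap or substantial mixing with the parent would reveal itself at the deletion.

Could a mutation then disappear in sequencing or analysis? At 100-fold coverage, Illumina reads give us ample evidence for substitutions and small indels, including in most homopolymers where nanopore calls are weaker. Long reads can span the ribosomal operons and tandem repeats that confuse short reads, and expose insertions and inversions. An assembler might collapse a duplication, but we are also comparing mapped reads, which retain the extra depth and any new junctions. Differences between our laboratory's Rd and the published reference cannot mislead us, since we are sequencing the actual parent.

Finally, we turn that comparison into a claim. We would not have excluded rare subpopulations or an effect of the deletion on neighbouring genes, but neither is a fixed secondary mutation, so neither weakens the statement we want to make.

So yes, we can run the protocol as written. If both mutant cultures differ from the parent only by the intended deletion, we can tell the referee with high confidence that the strain carries no fixed secondary mutation.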